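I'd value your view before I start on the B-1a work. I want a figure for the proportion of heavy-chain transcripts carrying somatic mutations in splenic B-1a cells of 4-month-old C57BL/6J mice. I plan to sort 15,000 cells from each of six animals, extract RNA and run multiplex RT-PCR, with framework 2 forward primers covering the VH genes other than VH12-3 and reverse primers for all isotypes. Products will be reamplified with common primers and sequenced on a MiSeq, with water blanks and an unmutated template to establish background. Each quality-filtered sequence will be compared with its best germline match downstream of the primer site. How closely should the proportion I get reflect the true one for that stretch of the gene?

Multiplex PCR reports on the transcripts its primers capture, so yours will be the mutated fraction of everything except VH12-3. That gives me pause, because VH12 encodes a characteristic B-1a specificity for phosphatidylcholine. But the shift equals its share of transcripts multiplied by how much its mutated fraction differs from the rest. In spleen I'd put that share at roughly a tenth or less. If the others were 20% mutated and VH12 entirely unmutated, the truth would be 18% at a one-tenth share. That's probably smaller than the spread among your six mice. After allowing for your measured background, you should land within a few percentage points, so go ahead.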